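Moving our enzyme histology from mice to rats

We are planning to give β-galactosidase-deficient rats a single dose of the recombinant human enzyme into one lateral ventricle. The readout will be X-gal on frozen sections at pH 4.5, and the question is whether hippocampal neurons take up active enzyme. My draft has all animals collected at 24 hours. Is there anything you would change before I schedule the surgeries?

An X-gal image records where enough active enzyme had built up by the moment you took the brain. A pale neuron might never receive enzyme, or it might just not have enough yet.

That distinction matters in GLB1 knockout mice. After one 100 μg ventricular dose, activity shows around vessel-like structures at 3 and 24 hours, and hippocampal neurons on the injected side stain at 48. Slow transport, possibly along axons, is one guess at the reason. The evidence is qualitative even in mice, and rats may follow a different clock. Still, collecting everything at 24 hours risks rejecting a delivery that works.

I would pencil in 48 hours and find out as follows:

1. Give a few deficient rats your intended dose, using the same cannula and infusion settings as in the main experiment.
2. Take two or three brains at 24 hours and another two or three at 48.
3. Section the injected-side hippocampus at matching levels. Include a wild-type rat as the positive control and an undosed deficient rat as the negative.
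4. Put all slides through the same staining run, with a neuronal marker such as NeuN so that you can tell which cells are blue.
5. Record vessel staining and neuronal staining separately for each animal, since infusions can differ.

Should the wild-type slide stain while your dosed rats show nothing at all, look into cannula placement and enzyme activity. Should you get vessels alone at both times, try 72 to 96 hours before giving up on delivery. That extension is a reasonable gamble rather than a demonstrated fix.

If neurons are clearly stained at 24 hours, your draft can stand. If they show up only in the later brains, rewrite it for 48 hours and then schedule the surgeries.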